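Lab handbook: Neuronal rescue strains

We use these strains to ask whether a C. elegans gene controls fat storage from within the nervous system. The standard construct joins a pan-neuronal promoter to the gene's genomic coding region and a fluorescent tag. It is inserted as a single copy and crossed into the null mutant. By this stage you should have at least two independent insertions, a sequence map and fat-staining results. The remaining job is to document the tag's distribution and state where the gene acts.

1. **Mark every native segment on the map.** The promoter alone may predict too few tissues, because introns can bring their own enhancers. Even germline constructs encoding oocyte proteins can be expressed in the intestine. Here, gut expression could correct fat storage directly and be mistaken for neuronal rescue.

2. **Search both intron strands for tissue-factor sites, particularly intestinal GATA sites.** Compare the count with 2Lp, the chance expectation, where L is summed intron length and p is the match probability at one position given base composition. Short motifs are common, so a hit proves nothing.

3. **Record neurons plus any candidate tissues as your prediction.** GATA sites are only a proposed cause of extra expression, and its frequency is unknown, so every strain needs inspection.

4. **Image from nose to tail, including a long exposure.** Settings chosen for a bright nerve ring can hide a dim intestine.

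5. **Measure the gut against untagged animals.** Never skip this step, since granule autofluorescence makes real signal easy to dismiss. Match age, genetic background and settings, then subtract the control mean. A remainder beyond control variation is probably real if it is specific to the tag's channel and recurs between insertions.

6. **Trace any excess.** Transgene RNA in the gut distinguishes local expression from imported protein. Mutated sites or synthetic introns at the same locus test the introns' role. Persistent signal sends you to the promoter, untranslated regions and insertion site.

7. **Remove the extra expression and repeat the fat staining.** A cDNA with synthetic introns is a sensible replacement, but image it too. Claim a neuronal site of action only if rescue persists, because the original rescue showed only that the protein works.

8. **Report the pattern as the transgene's.** Whether the native gene is expressed in the gut must be settled by examining its endogenous product.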